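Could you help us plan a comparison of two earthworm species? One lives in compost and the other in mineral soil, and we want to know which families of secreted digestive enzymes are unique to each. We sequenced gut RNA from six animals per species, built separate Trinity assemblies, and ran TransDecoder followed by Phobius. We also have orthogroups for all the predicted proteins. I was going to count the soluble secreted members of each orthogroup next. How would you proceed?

A quick count could report an enzyme family as secreted in only one worm when both secrete it. TransDecoder sometimes begins translating upstream of the true start, and Phobius may then mistake the displaced signal peptide for a transmembrane helix. This depends on each transcript's 5′ sequence, so it can affect one ortholog and spare the other. I would repair both datasets identically before comparing them.

First, get Phobius calls for every protein, whether labeled complete or 5′-partial. Neither label tells you whether the true start lies further in. Extract those lacking a signal peptide whose first helix begins within about 70 residues.

Next comes the essential step. Locate the last methionine before each helix, remove all residues ahead of it, and put the shortened protein through Phobius again. Retain the change only when you gain a signal peptide. Record every cut, and list proteins with no such methionine as unresolved.

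Then examine the rescues, because this correction has no measured false-positive rate and can make real anchors look cleavable. In your orthogroup alignments, homologs should begin near the new start, and the removed portion should not be conserved. Check cleavage sites with SignalP as well. The 70-residue limit is only a first guess, so graph rescue frequency by original helix position and relax the limit if the frequency has not fallen off.

Now merge the flagged rescues with your first-pass positives, and afterward exclude proteins with remaining helices. For each species, estimate the share a single pass would have lost as rescued / (rescued + first-pass positives).

Finally, count by orthogroup, noting which conclusions depend on rescues. Inspect the other worm's sequences for every apparently unique family. Treat unresolved proteins and truly missing N-termini as unknown, and remember that this analysis cannot detect secretion without a signal peptide or genes absent from your assemblies.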